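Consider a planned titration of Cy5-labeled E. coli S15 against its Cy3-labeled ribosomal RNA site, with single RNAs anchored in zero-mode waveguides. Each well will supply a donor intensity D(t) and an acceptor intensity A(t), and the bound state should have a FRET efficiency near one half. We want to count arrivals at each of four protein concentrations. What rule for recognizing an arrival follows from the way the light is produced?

Let f be the fraction of a frame spent bound. Binding takes an amount d from the donor and adds an amount a to the acceptor. Some waveguide traces also carry a wandering acceptor signal, s(t), with no counterpart in the donor. Neglecting noise,

D = D0 − fd and A = fa + s,

where D0 is the donor intensity without FRET. An empty RNA therefore has an apparent efficiency of s/(s + D0). This crosses a midpoint cutoff of 0.25 once s exceeds a third of D0, producing a false arrival.

We need a score that vanishes unless the donor changes. Take

M(t) = A(t) × [D(t) − D0]² = (fa + s)f²d².

It is zero at f = 0, whatever s may be, and equals (a + s)d² at f = 1. Half occupancy gives (a/2 + s)/[4(a + s)] of the full value, which runs from one eighth to one quarter.

To apply this, flag traces whose acceptor wanders over a flat donor. Cut out donor blinks and bleaching, since a fall to background also enlarges the square. Estimate each trace's D0, trying the median of its upper donor plateau, and calculate M throughout. Read the bound level where s is smallest. Try one threshold per trace at one eighth to one quarter of that level, provided it exceeds the noise, and call higher frames bound. Overlay the calls to confirm opposing steps at arrival and departure.

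Where does s come from? Protein stuck to the waveguide surface is the likely source, though that is unproven, and protein held on nucleic acid beyond FRET range could look identical. Neither lowers the donor, so the rule is the same for both.

The score is workable for S15 with a steady donor, but the algebra doesn't prove it more accurate than a hand-adjusted cutoff. Keep the midpoint for well-separated states with a baseline clearly below it, and count arrivals with M in the remaining traces.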